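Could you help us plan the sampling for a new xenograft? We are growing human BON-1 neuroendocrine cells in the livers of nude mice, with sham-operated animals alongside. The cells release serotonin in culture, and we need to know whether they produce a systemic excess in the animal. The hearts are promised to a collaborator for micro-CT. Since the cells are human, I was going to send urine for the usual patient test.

Add serotonin itself to the urine assay, and compare it with 5-HIAA in a pilot before committing. Your tumor is human, but a mouse clears what it releases. In mice, 5-HIAA can sit close to control values even when the right valves are remodeling. Diversion into glucuronidation is a plausible but unproven reason.

1. House each mouse in its own metabolic cage for the 24 hours before termination, and freeze the urine promptly.
2. After thawing, spin at 2,000 × g for ten minutes at 4°C and acidify to pH 2–3.
3. Quantify unconjugated serotonin by C18 HPLC with electrochemical detection, using 50–5,000 nM standards. Expect traces, so establish the quantification limit with sham urine.
4. Measure creatinine and 5-HIAA from the same collection. Calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] and the equivalent for 5-HIAA.
5. Compare both with concurrent shams and with your collaborator's tricuspid and pulmonary valve volumes.

Support for this comes from a different tumor model, and results across laboratories are inconsistent, so let your pilot decide which marker becomes primary.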